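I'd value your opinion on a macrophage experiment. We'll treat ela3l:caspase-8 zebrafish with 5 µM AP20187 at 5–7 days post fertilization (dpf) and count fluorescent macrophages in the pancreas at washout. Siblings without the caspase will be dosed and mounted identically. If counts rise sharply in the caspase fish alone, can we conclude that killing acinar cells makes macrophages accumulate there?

Inflammation from the drug or handling is the obvious objection, and your identically treated siblings answer it. What made me pause was the use of a brief, promoter-dependent treatment in an expanding tissue, where some cells can escape and stand in for those lost.

That will happen here. Acinar tissue is still dividing rapidly at your chosen age, and about 6% persists, probably because immature cells express the transgene too late. Its regrowth can mask recovery from progenitors, which is why experiments requiring complete loss use 7–9 dpf.

But survivors mislead only when the argument depends on their absence, and yours depends on many cells dying. Most will die, and sparing a few cannot create a false difference from the controls. Keep your schedule. A sharp rise would support the conclusion that acinar cell death leads macrophages to accumulate in the pancreas.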